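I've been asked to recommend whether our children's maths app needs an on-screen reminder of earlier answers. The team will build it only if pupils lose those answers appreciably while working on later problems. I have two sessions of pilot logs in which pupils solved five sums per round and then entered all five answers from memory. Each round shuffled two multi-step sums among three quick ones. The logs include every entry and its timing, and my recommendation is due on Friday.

This decision rests on the forgetting slope, and a plain plot against delay could wrongly tell me to skip the reminder. Multi-step answers are harder for children to recall in their own right. With two per round, they also have fewer long sums after them, which flattens the plot.

I'll score against pupils' original entries, then tabulate by position, own length and later long sums. I'll keep only delay contrasts matching on both position and own length.

My model will be logit(recall probability) = pupil intercept + categorical position + session + b × own sum is long + d × subsequent solving seconds. If omitting b lifts d toward zero or beyond, I'll suspect masking. Competition from subtotals is only a guess, so I'll compare subtotal errors with equally close alternatives.

After checking positions and sessions separately, I'll base Friday's recommendation on adjusted losses at realistic waits. These include interference, so they won't predict idle pauses. I'll also request rounds with independently assigned lengths and varying numbers of long sums, counterbalanced across sessions, because these logs cannot fully separate earlier work from later work.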